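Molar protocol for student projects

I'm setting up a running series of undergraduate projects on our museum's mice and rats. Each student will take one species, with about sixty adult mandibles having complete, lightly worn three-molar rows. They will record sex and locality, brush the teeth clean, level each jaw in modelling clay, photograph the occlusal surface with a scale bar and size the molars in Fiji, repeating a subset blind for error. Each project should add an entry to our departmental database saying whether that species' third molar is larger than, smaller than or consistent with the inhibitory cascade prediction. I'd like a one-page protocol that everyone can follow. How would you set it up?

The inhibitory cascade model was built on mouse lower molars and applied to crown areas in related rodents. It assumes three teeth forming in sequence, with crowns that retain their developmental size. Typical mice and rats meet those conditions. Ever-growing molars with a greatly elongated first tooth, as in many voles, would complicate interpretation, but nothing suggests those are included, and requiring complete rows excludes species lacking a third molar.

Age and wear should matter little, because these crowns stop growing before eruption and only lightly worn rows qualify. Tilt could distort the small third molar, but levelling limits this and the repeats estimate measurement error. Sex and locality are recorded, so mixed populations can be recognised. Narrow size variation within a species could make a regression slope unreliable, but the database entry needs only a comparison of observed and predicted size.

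That leaves size itself undefined. Area follows the original model, while length is also a reasonable measure for teeth that form one behind another. A single label is justified only if it survives that choice, so it is worth asking whether it must.

Each area ratio is roughly a length ratio multiplied by a width ratio, and murine molars are not scaled copies of one another. A short but broad second molar raises the area prediction, and does so twice over because the prediction is twice the second minus the first. A narrow third molar meanwhile lowers the observed area without losing length. The same tooth could therefore lie above prediction by length and below it by area. Geometry cannot say how many species will show this, but precise repeats would not expose it, and checking needs no extra photographs.

The handout should keep the planned sampling, cleaning, levelling and blind repeats, then continue as follows. Measure each crown's maximum length and width, and multiply them to estimate area. For every jaw, calculate (M3 − 2M2 + M1)/M1 once from lengths and once from areas. Report both means with 95% confidence intervals, each labelled "larger" if wholly above zero, "smaller" if wholly below and "consistent" otherwise. Enter an overall verdict only when the labels match. When they differ, state each with its measure.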